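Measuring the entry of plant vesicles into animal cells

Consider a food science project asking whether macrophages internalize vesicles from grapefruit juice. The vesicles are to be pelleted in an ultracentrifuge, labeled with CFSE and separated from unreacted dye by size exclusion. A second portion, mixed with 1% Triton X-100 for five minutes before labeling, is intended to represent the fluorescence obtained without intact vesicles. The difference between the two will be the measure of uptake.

This design depends on detergent and column together removing the labeled particles, which must be demonstrated. Ultracentrifuged vesicles from the breast cancer line 231-Br continue to produce cellular puncta after the same sequence, with no distinct loss of brightness, although dye and medium controls remain low. Juice pellets may be susceptible as well. Whether the residue consists of vesicles, protein aggregates or something else, subtracting it risks erasing the measurement.

Prepare mock-treated and detergent-treated halves of one pellet, and label and fractionate them identically. Assess each eluate by particle counting, fluorimetry and electron microscopy. Then apply equal volumes to replicate macrophage wells, including buffer and dye-only controls.

Where signal persists, a longer exposure with more detergent per particle is a reasonable first attempt, whose effect must be judged by repeating these measurements.

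The grapefruit project should adopt the detergent blank only if the labeled particles vanish and the cells read as low as with dye alone. Failing that, it should report cell-associated CFSE-labeled material until the source is established.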